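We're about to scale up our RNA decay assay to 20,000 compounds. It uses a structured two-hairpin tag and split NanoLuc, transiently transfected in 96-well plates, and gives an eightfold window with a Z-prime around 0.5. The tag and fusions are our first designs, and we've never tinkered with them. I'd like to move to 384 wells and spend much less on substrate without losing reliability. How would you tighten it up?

I'd improve the reporter first, since a Z-prime of 0.5 leaves no margin for miniaturising. Compare both hairpin orders and spacings in 2 bp steps across one helical turn (about 22 added bases, 11 per strand), then fusion orientations and two linker lengths. A rigid tag can point the halves apart despite flexible linkers, so a longer spacer may beat a shorter one. Pick for brightness as well as window, because brightness lets you cut substrate, and confirm that the half-life is unchanged.

Then make a stable line with modest fusion expression, as transfection is probably your biggest source of noise. If time is short, freeze one bulk-transfected batch.

In white 384-well plates, start with 5,000 cells in 25 µL and try substrate at full, half and quarter strength, reading at a fixed delay. Aim for a Z-prime above 0.6 on three days, then pilot 1,000 compounds in duplicate. Counterscreen hits against a stable tagged RNA to catch luciferase inhibitors and toxicity.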